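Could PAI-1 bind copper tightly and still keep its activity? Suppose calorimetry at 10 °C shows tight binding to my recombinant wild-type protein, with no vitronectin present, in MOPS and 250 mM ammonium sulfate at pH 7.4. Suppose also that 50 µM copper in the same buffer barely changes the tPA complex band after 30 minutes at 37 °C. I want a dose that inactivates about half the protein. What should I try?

Such readings arise because the tight N-terminal site does not drive inactivation, and because high ammonium sulfate suppresses the inactivation itself. The salt might stabilise the protein, weaken binding elsewhere, or supply ammonia that binds copper, but the cause is unknown.

Put the affinity aside and titrate at 100 mM ammonium sulfate, including salt from your stock. Use 50 mM MOPS with zero and 5–1000 µM CuSO₄, corrected to pH 7.4 with NaOH. Give 4 µM protein 30 minutes at 37 °C, then add equimolar tPA. Express each background-subtracted complex band relative to the incubated no-copper lane. Expect a midpoint near 150 µM, whereas your present buffer needs over 1 mM.

Dilution probably restores sensitivity, though perhaps not instantly. Compare diluted and high-salt samples at 0, 20, 150 and 1000 µM copper, with equal pH and protein concentration. Look for chelator carry-over if both stay flat. If only the diluted series falls, try diluting right before use, and take your dose from the low-salt curve.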